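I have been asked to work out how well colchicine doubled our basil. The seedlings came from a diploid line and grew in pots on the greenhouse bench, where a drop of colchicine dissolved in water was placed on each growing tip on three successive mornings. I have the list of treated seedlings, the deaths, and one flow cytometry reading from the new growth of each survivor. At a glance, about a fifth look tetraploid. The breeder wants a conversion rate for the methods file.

Counts like these arise when an antimitotic disrupts the spindle, leaving a dividing cell with both sets of chromosomes. If doubled cells take over the growing tip, the new shoot is tetraploid. If they share it with undoubled cells, the shoot is mixoploid.

Could the handling have done the same thing? It can when explants are shaken for days in liquid medium with around 1% solvent. That sometimes gives a few percent tetraploids without any drug, even from diploid axillary buds, although the evidence is thin. With that procedure, I could not credit a low yield to the drug until it exceeded a matched solvent-only control screened for ploidy.

These were intact seedlings in pots, however, and the drug was in water. They met no solvent, shaker or culture medium, so that source of doubling is absent. The ordinary calculation will do.

1. I will check the readings against the diploid line and classify each survivor as diploid, tetraploid, mixoploid or octoploid. Each plant counts once, and mixoploids stay out of the tetraploid total.
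2. I will divide the tetraploids by the number of seedlings treated. This is the figure that matters most, because it tells the breeder how many seedlings to start next time.
3. I will also divide the tetraploids by the number of survivors, which shows how much screening each useful plant takes.
4. I will give mortality as deaths divided by seedlings treated.
5. I will put a 95% binomial confidence interval on each proportion.

Then I will file the result as the conversion rate for this colchicine treatment in this line, with nothing subtracted. The plants kept for breeding can be retested after further growth to confirm that they remain tetraploid.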